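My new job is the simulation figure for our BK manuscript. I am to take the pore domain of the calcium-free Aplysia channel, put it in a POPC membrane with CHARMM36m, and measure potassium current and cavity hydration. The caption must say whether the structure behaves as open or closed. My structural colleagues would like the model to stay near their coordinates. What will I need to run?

Their preference tempts me to leave the backbone restrained, but that would write the caption for me. With the inner helices held, this structure conducts like an open pore. The helices cannot make their small inward move or turn their hydrophobic side chains toward the cavity. When they can, most of the water leaves and only about a tenth of the current remains. So the essential thing is to let go before measuring.

I also need the calcium-bound open pore, handled in exactly the same way. It keeps conducting without restraints, which answers the objection that any freed pore would shut.

My order of work will be this.

1. I will build both systems in 1 M KCl, with cavity dummy atoms that weakly repel lipid tail carbons and nothing else. These stay in throughout, because lipids can dry an open pore or disrupt a closed one. The price is that I learn nothing about lipids in gating.
2. I will restrain the backbones for 50 ns while membrane and water settle.
3. I will switch the restraints off and run 200 ns at zero voltage.
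4. I will launch ten unrestrained replicas per structure, each at least 0.5 µs, at 300 mV.
5. I will convert net crossings per unit time into current and count cavity waters. I should not expect zero water, as a nearly silent pore retains some. The open control sets the scale.

I should warn my colleagues to expect about 0.2 nm RMSD from their model. I will also word the discussion so that it does not claim the living channel closes by drying, since our force field or the removal of the sensors might produce the compaction.

The figure will show the two released pores side by side, and I will write the caption from those currents.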